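An interface mutation in the kinase BRAF is meant to reveal whether a drug's effect requires two kinase molecules to pair. However, it also weakens the binding of some drugs, probably because the interface and drug pocket change shape together. A response lost through poor binding can then be credited to pairing.

Similarly, deleting the last residue of a docking site for 14-3-3 proteins seems to abolish binding in cells. But the site needs a phosphate, and the deletion also hinders its attachment, exaggerating the loss of affinity. Both alterations damage two things while the experimenter counts one.

Please bear this in mind when sending our facility a request like the following.

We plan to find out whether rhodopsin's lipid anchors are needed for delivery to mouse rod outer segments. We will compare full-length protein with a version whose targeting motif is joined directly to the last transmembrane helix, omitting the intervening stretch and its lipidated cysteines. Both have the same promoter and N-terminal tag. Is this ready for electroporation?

We would add constructs first. Here the intended loss, like pairing or affinity above, is lipid attachment. The uncounted loss is a lysine beside the helix, which probably secures its cytoplasmic end. Expect the short protein to stay in the endoplasmic reticulum (ER), making the lipid anchors look indispensable.

Before blaming anything larger, put that native lysine back, since ER exit can require it together with the motif. Order four short constructs: bare, motif only, lysine only, and lysine plus motif. Expect partial rescue with the last, and check ER exit by resistance to endoglycosidase H. Then test the lipid anchors in separate constructs that all retain both lysine and motif.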